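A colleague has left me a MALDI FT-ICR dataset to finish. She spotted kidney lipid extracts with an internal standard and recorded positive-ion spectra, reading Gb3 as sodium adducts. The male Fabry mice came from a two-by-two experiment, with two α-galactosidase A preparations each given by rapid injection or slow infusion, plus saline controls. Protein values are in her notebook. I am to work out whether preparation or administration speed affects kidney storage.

Before fitting anything, I must split Gb3 into species with zero, one and two extra hydroxyls and make the zero class my outcome. Enzyme barely shifts the other two in mouse kidney. Left in the sum, they would hold all four groups at around half of control or higher, muting the fold changes for both factors. Ionizing by MALDI does nothing to remove that floor.

Assignment needs care, since oxygen adds 15.9949 Da and swapping sodium for potassium adds only 0.021 Da less. I'll confirm that her spectra resolve the pair, then freeze a peak list covering control and treated extracts.

Each mouse gets three sums, corrected for standard and protein. Log non-hydroxylated Gb3 goes into a model with preparation, speed and their interaction, and exponentiating the contrasts gives geometric mean ratios with confidence intervals. A second table will show every class and the total relative to saline, so the remaining storage stays visible.

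This resistance has only modest support so far, so I'll check that the hydroxylated sums really hold steady in each arm.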